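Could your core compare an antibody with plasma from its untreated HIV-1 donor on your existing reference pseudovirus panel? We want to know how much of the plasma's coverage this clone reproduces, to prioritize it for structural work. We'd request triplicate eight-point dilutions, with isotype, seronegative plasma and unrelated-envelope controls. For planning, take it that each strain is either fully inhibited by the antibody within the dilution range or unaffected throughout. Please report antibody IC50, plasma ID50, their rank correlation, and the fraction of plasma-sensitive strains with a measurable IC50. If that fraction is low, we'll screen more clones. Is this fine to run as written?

I would start with whether the plasma could inhibit strains for reasons other than antibodies to the envelope, since that would inflate your denominator. Antiretroviral drugs are the usual cause, but this donor is untreated, and the unrelated-envelope virus should reveal undisclosed drugs or toxicity. Seronegative plasma and the isotype cover general background from the samples.

On the antibody side, real activity can go uncounted when a curve plateaus below 50 percent inhibition, as can happen with heterogeneous envelope glycosylation. Your planning assumption removes that problem: every strain is either fully inhibited or unaffected, so a measurable IC50 cleanly identifies coverage within the tested range. Triplicate eight-point curves should be adequate for that call.

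Unaffected strains will have IC50 values above the highest concentration, and we would enter them as tied at the resistant end of the ranking. Many ties would weaken the correlation, but your decision rests on the coverage fraction, which they do not distort. Agreement will appear as a negative correlation, because greater sensitivity means a lower IC50 and a higher ID50.

Finally, a high overlap could arise even if other antibodies do most of the work in the donor's plasma. That would matter if you were claiming that this clone causes the plasma's breadth. You are asking how much coverage it can reproduce, which the comparison measures directly. A low fraction would suggest that other specificities or broader relatives remain to be found, making further screening sensible.

Yes, this is fine to run as written, and I am confident it suits your prioritization decision.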